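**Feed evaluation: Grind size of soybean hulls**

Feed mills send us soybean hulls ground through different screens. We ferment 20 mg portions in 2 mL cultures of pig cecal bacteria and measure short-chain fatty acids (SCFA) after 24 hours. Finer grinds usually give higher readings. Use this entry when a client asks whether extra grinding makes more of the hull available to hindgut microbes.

1. Add tubes of washed glass beads matching each grind, at 0, 20, 100 and 500 mg. Indigestible particles can raise SCFA slightly, particularly fine ones, so hulls alone cannot establish nutrient availability.
2. Always feed these tubes equally, including the zeros, because starvation masks the effect. Use 5% glucose, in which it can persist for 24 hours, and separately a level approximating the hulls' yield.
3. Inoculate everything at 1% with overnight cultures from the same five or more pigs, allowing comparisons within animals. Incubate anaerobically at 37°C for 24 hours.
4. Fit SCFA ~ bead size + bead mass + (1 | pig). Evidence across laboratories is mixed, so verify that finer beads and larger loads increase SCFA in pig cultures.
5. Measure pH with and without inoculum, and try a second material, since alkali leaching can imitate the response.
6. Compare fine-minus-coarse differences for hulls and beads at similar area, using 6 × mass / (density × diameter). Report the physical share as a rough estimate, because shape, surface chemistry and carbon supply differ.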